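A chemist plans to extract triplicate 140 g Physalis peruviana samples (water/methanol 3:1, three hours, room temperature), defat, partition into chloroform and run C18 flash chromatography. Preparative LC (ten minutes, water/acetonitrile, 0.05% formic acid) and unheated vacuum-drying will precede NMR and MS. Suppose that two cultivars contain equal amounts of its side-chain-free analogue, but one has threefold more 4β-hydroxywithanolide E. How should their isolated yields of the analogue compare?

Let's write the isolated analogue as the amount originally present times its recovery, plus anything made from the parent during handling. The starting amounts are equal, so we need either conversion or unequal recovery to separate the cultivars.

Conversion deserves a look, because 4β-hydroxywithanolide E has hydroxyls at C17 and C20, and cutting between them would leave a side-chain-free 17-ketone. If the parent were very abundant, a little cleavage could matter. Suppose, purely for illustration, that the parent-to-analogue ratios are 20 and 60. Then 1% conversion gives us 1.2 and 1.6 units of analogue, a difference of about a third.

But what would make that cut? Cleaving this diol to a ketone is an oxidation, normally requiring something like periodate, lead tetraacetate or chromium(VI). We have aqueous methanol at room temperature, chloroform, C18 silica, brief exposure to dilute formic acid and unheated drying. None supplies such an oxidant. Plant enzymes might retain some activity in 25% methanol, but we have no particular reason to expect appreciable cleavage in three hours. Even the more plausible acid reactions, such as epoxide opening or dehydration, should be slow here and would leave the side chain attached. Conversion is therefore likely to be far below what we would notice.

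For recovery, the extra parent would have to saturate the partition or overload the column enough to spill into the analogue's fractions. Saturating the chloroform is unlikely at these natural-product levels, and two chromatographic steps at ordinary loading should separate compounds that differ by an entire lactone side chain. NMR and MS would readily reveal substantial carryover.

We should therefore expect about equal isolated yields of the analogue, a ratio near 1:1 within normal preparative scatter. The threefold difference should appear in the yield of 4β-hydroxywithanolide E itself.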